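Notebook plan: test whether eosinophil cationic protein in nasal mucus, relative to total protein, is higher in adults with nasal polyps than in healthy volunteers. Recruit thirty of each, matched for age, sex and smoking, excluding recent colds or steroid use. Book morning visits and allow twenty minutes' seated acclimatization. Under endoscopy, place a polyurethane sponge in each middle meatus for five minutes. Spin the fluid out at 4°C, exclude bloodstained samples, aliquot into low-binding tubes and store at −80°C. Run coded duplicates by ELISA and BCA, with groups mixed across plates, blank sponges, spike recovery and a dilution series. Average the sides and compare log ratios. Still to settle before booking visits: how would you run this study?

We are comparing a ratio, so we should ask what could distort either half while the assay checks still look good. Eosinophil cationic protein is sticky, and some could remain on the sponge. Blank sponges would not show that, nor would a spike added after collection. To create a false difference, though, retention would have to be substantially greater in healthy samples. Polyurethane carries little charge, and mucus supplies salt and plenty of competing protein. With identical sponges and low-binding tubes, modest loss seems more likely than an invented group effect.

Next, eosinophils caught in the sponge could release their contents after collection. Polyp samples may contain more cells, so this could widen the gap. However, collection lasts only five minutes, and we spin the fluid out cold before freezing, which limits both activation and lysis. Any remaining contribution would still come from eosinophils in that person's mucus, and we are not claiming to measure activation per cell.

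The denominator also deserves thought. Inflamed mucosa leaks plasma, which can raise total protein without visible blood and pull the ratio down in the polyp group. That would matter if we treated total protein as a pure dilution correction, but our stated question is about abundance relative to total protein, so the ratio measures what we intend. Excluding bloodstained samples removes the grossest contamination, while spike recovery and the dilution series address interference in the ELISA.

Finally, polyps could alter where the sponge sits and how much it absorbs. Endoscopic placement, fixed timing and averaging the sides limit that variation, and morning visits, acclimatization and the exclusions cover the main short-term influences.

I would run the study as planned and book the visits. I am fairly confident that the remaining risks could shift the size of the difference somewhat, but are unlikely to give us the wrong direction.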